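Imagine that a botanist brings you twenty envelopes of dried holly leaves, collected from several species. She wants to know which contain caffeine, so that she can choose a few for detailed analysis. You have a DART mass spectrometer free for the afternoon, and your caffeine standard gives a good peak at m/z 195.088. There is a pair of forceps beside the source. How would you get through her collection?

Most of you would pick up a leaf and hold it in the gas. You would hesitate with a powder, because you can picture it blowing away. But a dry leaf is brittle, and in hot gas it can scorch and shed too. If a caffeine-rich crumb lodges in the inlet, the next species may look positive when it contains none.

So we put filter paper around the sample. Desorbed molecules escape through the pores, and the crumbs stay behind. The paper probably spreads the heat as well.

Put on gloves and take a 7 cm circle of qualitative cellulose paper, 80 grams per square metre. Fold it in half, then in half again, and open a pocket. Push 10 milligrams of leaf right down to the point. Clamp it closed using pressure only, with no staples or glue.

Now set the source outlet 3 centimetres from the inlet. Fix that loaded point on the central gas axis, because that is where the gas will heat it. Keep the holder out of the flow, and set a height stop so that every cone sits alike.

Begin with positive ions, helium at 3 litres per minute, 350 degrees Celsius, 50 volts on the grid and a 30 second exposure. Those are only starting values. Run a known positive leaf in triplicate, and adjust height and temperature until caffeine reliably exceeds three times the noise. Going beyond 400 degrees or a minute risks damaging paper and leaf.

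Run an empty cone at every setting and after each strong positive. The evidence for cleanliness is largely visual, so check those blanks, inspect the interface and look for scorch marks yourselves.

What does this cost? A faint ion may lose up to roughly two thirds of its signal-to-noise. Tell your botanist that negatives mean "not detected", and that traces or concentrations call for extraction and LC-MS/MS.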